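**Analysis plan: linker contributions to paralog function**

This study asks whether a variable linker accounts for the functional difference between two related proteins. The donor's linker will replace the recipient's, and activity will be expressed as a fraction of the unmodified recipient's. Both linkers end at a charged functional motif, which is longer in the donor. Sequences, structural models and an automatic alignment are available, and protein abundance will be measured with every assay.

A quick reading would assign all lost activity to the linker, although an exchange of equal residue counts can also transfer the start of the donor's motif. A helpful linker could then appear indispensable.

We will therefore fix the boundaries before collecting data. The exchange will begin after the upstream domain's last structurally equivalent position. Each motif will be identified in full and aligned as a unit, with both ends matched and a gap within the shorter. Donor sequence will stop just ahead of the donor motif, and the complete recipient motif will follow, whatever the final length. Both junctions will be checked to confirm that nothing alters or extends that motif.

Any residue of uncertain assignment will be tested present and absent, with an optional neutral substitute to distinguish charge from spacing. Variants and wild type will be assayed together at matched abundance. We will report the loss common to all variants as the linker effect and any remainder as boundary dependent. Support for this precaution is narrow, so we assume no particular effect size.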